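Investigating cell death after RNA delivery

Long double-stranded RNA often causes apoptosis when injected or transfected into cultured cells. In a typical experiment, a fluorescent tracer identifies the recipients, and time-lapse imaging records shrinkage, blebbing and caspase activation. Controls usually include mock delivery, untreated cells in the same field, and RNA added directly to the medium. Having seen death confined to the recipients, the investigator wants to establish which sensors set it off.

Cytosolic and endosomal pathways must be examined together, whatever the delivery route. In HeLa cells, TRIF signalling is tolerated as long as cFLIP inhibits caspase 8. Because cFLIP needs constant replacement, translational arrest by PKR removes that protection. A harmless medium-only control therefore understates the endosomal contribution, and quiet neighbours reveal nothing about compartments within a recipient.

The decisive comparison is genetic. Deliver RNA to wild-type cells and to cells lacking PKR, TRIF, both, or MAVS. Record individual fates from 3 to 24 hours, as one late observation can mask partial protection. In HeLa, removing TRIF protects partly, removing both protects fully, and MAVS is dispensable. Nuclear IRF-3 alone does not identify the lethal pathway.

Next, inhibit endosomal acidification for six hours before delivery, using 20 µM chloroquine and 20 mM ammonium chloride in separate cultures. Verify continued PKR activation by staining stress granules for G3BP1 and TIAR.

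Then stimulate the pathways separately and jointly. Poly I:C at 5 µg/ml in the medium should move IRF-3 into the nucleus without granules. Coumermycin at 10 nM activates a gyrase B–PKR fusion in PKR knockout cells. Include a kinase-dead control, and increase the dose to establish that partial killing has levelled off. Expect little death from the first stimulus, about half from the second, and nearly total death from both. Synergy is suggested when joint fractional survival falls below the product of the individual survivals, and it should require TRIF.

Finally, immunoblot for both cFLIP isoforms and cleaved caspase 8. Lowering cFLIP by knockdown or cycloheximide should sensitise cells to external RNA, whereas overexpression should partly protect against joint stimulation.

Leave the sensing compartment unassigned until these tests are complete, and confirm TLR3 by deletion. Other cell types may differ in TLR3 and cFLIP levels, and how injected RNA would enter endosomes is unresolved.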